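Play the same sounds to a person and a neural network, and you can ask which network layer best resembles a patch of auditory cortex. The winner may hold across listeners, yet change when you switch from a metric that reweights the network's features to one that doesn't.

Vaccine comparisons have their own hidden dependence. Antibody potency can differ between identically immunised rabbit cohorts, and nobody knows why. Comparing new animals with archived samples can thus mislead, however well each group agrees internally. In neither field does agreement under one condition test the condition itself.

**Exercise**

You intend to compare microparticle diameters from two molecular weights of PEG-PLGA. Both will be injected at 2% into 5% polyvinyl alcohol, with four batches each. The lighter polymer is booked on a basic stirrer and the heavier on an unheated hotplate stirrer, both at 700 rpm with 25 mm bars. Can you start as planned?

**Solution**

One piece of apparatus is constant within groups but differs between them. Anything arranged that way can separate the means without widening the scatter. Batches here correspond to listeners or rabbits, and the stirrer to the metric or cohort. Larger particles from the heavier polymer would suit expectations about viscosity, yet might be the machine's doing. An opposing bias could erase a true difference.

Revise the booking. Nominally identical stirring on different models can change mean diameter by around a third, probably through differences in agitation. The evidence is narrow and provides no correction factor, and calculating an implausibly large speed mismatch doesn't exclude the effect. Move all eight batches to one stirrer with a fixed vessel, bar and needle. Alternatively, replicate both polymers on each stirrer, and report the polymer effect separately if its magnitude differs.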